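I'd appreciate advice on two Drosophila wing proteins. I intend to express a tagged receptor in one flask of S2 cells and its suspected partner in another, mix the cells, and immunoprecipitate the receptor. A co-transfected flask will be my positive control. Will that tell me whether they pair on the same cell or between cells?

Calling a blank mix "same-cell only" could be wrong. Overexpressed β8 integrin in HEK-293T cells detectably captures neighbouring Nrp1 only when its own cells also express Nrp1. That is qualitative evidence from one pair, so test yours.

Also mix receptor-plus-partner cells with neighbours carrying a distinguishable partner, such as an orthologue, and blot specifically for the neighbours' version. Include empty-vector neighbours and separately made lysates combined before precipitation. If only the added co-culture gives a band, report evidence for partner-dependent trans association, leaving protein or plasmid transfer open.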